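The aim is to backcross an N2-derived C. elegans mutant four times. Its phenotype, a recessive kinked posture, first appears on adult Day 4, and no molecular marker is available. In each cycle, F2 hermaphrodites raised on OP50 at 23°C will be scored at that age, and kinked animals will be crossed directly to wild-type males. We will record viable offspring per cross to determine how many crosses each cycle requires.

**Breeding conditions.** Yield will be estimated under two conditions, because simply adding males to mothers that are low on sperm may leave us short. In N2, a transient FUdR treatment before Day 4 mating gives more progeny than mating alone, even though the drug is ordinarily used to prevent hatching. Whether our mutant responds likewise remains to be seen.

**Pilot.** One half of a synchronized population will receive 25 µM FUdR between hours 48 and 72 after egg preparation and will then be washed onto drug-free OP50 plates. The other half will undergo matching transfers without drug. Both will have excess food. Six days after egg preparation, kinked hermaphrodites will be mated individually with Day 1 wild-type males.

**Analysis.** The primary outcome is viable offspring per mother, with barren crosses counted as zero. Dividing the offspring needed by that mean gives a minimum number of crosses. Progeny will be examined for abnormalities, as the treatment's consequences for them are undetermined.

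**Decision.** All four cycles will include the pulse if untreated crosses fall short and treated crosses clearly do better. Otherwise, we will backcross without it.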